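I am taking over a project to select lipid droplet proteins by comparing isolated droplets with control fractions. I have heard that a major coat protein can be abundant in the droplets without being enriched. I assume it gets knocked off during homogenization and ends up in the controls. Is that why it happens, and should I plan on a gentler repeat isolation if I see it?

The effect is real. Lobosphaera incisa's major droplet protein is abundant and unenriched, yet its fusion targets droplets in tobacco pollen tubes. My shedding explanation is only a hypothesis, though. Shedding and contamination could flatten the ratio, but the protein might also normally reside largely elsewhere, so I cannot count on gentler handling helping.

I will check whether other droplet proteins are enriched and contaminant markers depleted, repeating the isolation if nothing separates. If only my abundant coat protein is flat, I will keep the preparation, set no cutoff from it, and test its localization.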